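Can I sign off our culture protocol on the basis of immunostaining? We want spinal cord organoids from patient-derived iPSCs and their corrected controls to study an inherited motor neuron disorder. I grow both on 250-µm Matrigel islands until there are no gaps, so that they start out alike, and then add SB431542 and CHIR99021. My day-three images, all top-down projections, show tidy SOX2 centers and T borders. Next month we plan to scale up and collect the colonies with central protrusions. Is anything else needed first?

Change your induction time before scaling up. Islands with no gaps mostly become domes and rarely protrude. Those domes usually have the same tidy SOX2 center and T border, because confinement can pattern fate even when the colony is too dense to take the shape you want. Your projections could therefore look perfect with almost nothing to collect. If you saved the stacks, reslice them and look from the side.

For the next run, seed aggregates, feed them the following morning, and inspect that afternoon. **Start induction when most islands are at least about half covered while bare matrix remains visible.** Reseed more lightly if they have already filled. Your diameter is within the 200–350 µm range for central protrusions, so you can keep it. If you seed single cells, calibrate that separately.

Give 10 µM SB431542 plus 3 µM CHIR99021 in fresh medium daily for three days. The center should separate from the edge on day two and rise during day three. Then record markers and shape as two separate results. In confocal side views, a protrusion stands locally above a flat base, while a dome curves across the entire colony.

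Lift the protruding colonies gently, using no enzymes, and put each in its own low-attachment well with 20 ng/mL bFGF for six days.

Run a pilot for both lines, since this advice comes from mainly qualitative work on a single line and no exact optimum is known. Try about 50%, 70% and 90% coverage alongside your present confluent condition, where coverage is the area occupied by cells divided by the island area. Pick the condition by how often and how high colonies protrude on day three. Fuller islands tend to give longer protrusions as long as they remain subconfluent. You can still start patient and control cultures alike by matching their measured coverage.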